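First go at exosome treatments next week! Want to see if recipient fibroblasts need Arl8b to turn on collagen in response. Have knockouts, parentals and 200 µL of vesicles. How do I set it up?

I'd run a small dose test on the parentals first, then compare genotypes at one dose, since 200 µL goes quickly.

- Measure vesicle protein or particle concentration, and freeze single-use aliquots at −80°C.
- Seed about 20,000 cells per well in 48-well plates. Once attached, rest them overnight in 0.5% vesicle-depleted serum to lower background.
- Try 2, 6 and 20 µg/mL in duplicate 200 µL wells. That takes about 11 µg, so move to 96-well plates if it would use over a quarter of your stock.
- Label a small aliquot and compare uptake in both lines at 2 hours, with a dye-only control. Losing a lysosomal regulator can reduce uptake, though this varies and may not apply to Arl8b.
- Give both genotypes the best dose, matched buffer, or 2 to 5 ng/mL TGF-β1. Add a mock isolation from unconditioned medium if available.
- Measure COL1A1 and COL3A1 by qPCR at 24 to 48 hours, aiming for three independent runs. For deposited collagen, stain at 72 hours instead, supplying 50 µg/mL fresh ascorbate daily.

Compare each line with its own buffer control. If knockouts respond to TGF-β1 but not vesicles, that suggests a vesicle-specific need for Arl8b, whereas failing both suggests a broader defect. If they also take up less, adjust doses to match internal load before claiming a role beyond delivery. If parentals respond only to TGF-β1, try a higher dose or a fresh preparation.

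Match confluence at dosing, since density shifts collagen expression, and save some vesicles for an Arl8b rescue to exclude a clonal quirk.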